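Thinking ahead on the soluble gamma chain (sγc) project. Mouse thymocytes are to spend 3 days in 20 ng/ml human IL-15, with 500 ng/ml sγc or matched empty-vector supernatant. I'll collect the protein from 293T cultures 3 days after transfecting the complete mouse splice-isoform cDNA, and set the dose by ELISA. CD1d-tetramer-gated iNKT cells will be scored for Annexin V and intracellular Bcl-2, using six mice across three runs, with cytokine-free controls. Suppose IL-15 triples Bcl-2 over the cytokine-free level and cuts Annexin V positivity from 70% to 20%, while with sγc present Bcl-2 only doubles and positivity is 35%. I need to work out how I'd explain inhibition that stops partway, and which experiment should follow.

I would read this as sγc weakening IL-15 signalling at a dose that leaves some receptors working, and I would follow it with a titration of sγc against IL-15.

Partial inhibition is what competition should give. Roughly, 20 ng/ml IL-15 is 1.5 nM, and 500 ng/ml sγc is 5 to 10 nM as a dimer. That is a modest excess for a soluble protein competing with membrane γc, which has the advantage of sitting beside IL-2Rβ. The complete splice isoform includes the tail that supports dimerization, and the empty-vector supernatant accounts for the effects of spent 293T medium.

The two readouts also fit together. The Bcl-2 increase over baseline is halved, while protection from apoptosis falls from 50 to 35 percentage points, a loss of 30%. Survival need not follow Bcl-2 proportionally, since a smaller increase can still keep many cells above their survival threshold.

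Next I'll cross roughly 0.1 to 5 µg/ml sγc with 2, 20 and 100 ng/ml IL-15, concentrating the control supernatant equally where needed. I'll measure phospho-STAT5 in tetramer-gated cells at 15 to 30 minutes, then Bcl-2 and Annexin V on day 3. Inhibition should deepen with more sγc or less IL-15. A plateau at high sγc would be the reason to look for a resistant subset or signalling that sγc cannot block, but one dose gives me no need to invoke either.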